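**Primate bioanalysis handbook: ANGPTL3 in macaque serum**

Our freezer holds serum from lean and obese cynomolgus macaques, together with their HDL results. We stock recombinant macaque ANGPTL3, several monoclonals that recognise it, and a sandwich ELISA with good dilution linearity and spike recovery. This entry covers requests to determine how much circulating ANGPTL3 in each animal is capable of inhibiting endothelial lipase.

1. **Use the same monoclonal on both sides of the sandwich.** Biotinylate one portion for capture and label another for detection. A captured monomer has no epitope left, so only oligomers register. This matters because inhibition requires trimers, while human serum appears to contain mainly full-length monomer. Two different antibodies count both and can overstate trimers more than twofold, despite good linearity and recovery.

2. **Try an N-terminal clone first.** That domain stays trimeric and active after the C-terminal domain is cleaved off.

3. **Check the calibrator by blue native PAGE or mass photometry.** Recombinant wild type is usually mostly trimer, but your values depend on this. For intact trimers of about 190 kDa, divide ng/mL by 190 to obtain nM.

4. **Separate pooled serum on Superdex 200.** Measure trimer, total ANGPTL3 and ANGPTL3/8 across the fractions. Look for one early trimer peak, ANGPTL3/8 slightly later, and a larger, overlapping monomer peak in the total assay. A late C-terminal fragment may also appear. The human evidence is limited, so this step tests whether macaques follow the pattern.

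5. **Repeat with separate spikes.** Wild type should raise the trimer peak. A trimerisation-defective mutant equivalent to human L124A should raise the second total peak and barely affect trimer signal. This demonstrates selectivity in serum.

6. **Confirm monomer by immunoprecipitation and blue native PAGE.** Column markers mislead because serum monomer elutes early, probably bound to another protein.

7. **Test purified ANGPTL3/8.** Its two ANGPTL3 chains could bridge identical antibodies. Correct for any signal or change clones.

8. **Compare equally fasted samples.** Meals raise ANGPTL3/8 and slightly lower trimers.

9. **Relate HDL to trimer concentration.** Also report total, ANGPTL3/8 and the trimer-to-total ratio in matching units, since obesity might shift it. Do not claim percentage inhibition in vivo, which is unvalidated. Note that larger oligomers also register, and that monomer inactivity is inferred from mutants in vitro.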